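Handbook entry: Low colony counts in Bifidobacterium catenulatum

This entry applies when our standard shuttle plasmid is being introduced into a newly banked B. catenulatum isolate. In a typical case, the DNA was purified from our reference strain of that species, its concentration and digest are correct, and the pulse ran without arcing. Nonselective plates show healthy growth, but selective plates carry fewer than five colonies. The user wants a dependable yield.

Such plates can arise when plasmid carries one strain's methylation into another strain's restriction enzymes. Even between close relatives, it may fare worse than unmethylated DNA.

1. Use a restriction-deficient, methylation-intact derivative of the recipient as host if available, because its pattern matches.
2. Otherwise, purify from dam⁻ dcm⁻ E. coli, because ordinary cloning strains also add methylation.
3. Allow other donors only with matching methylomes, or after they beat equal amounts of unmethylated plasmid in triplicate on one recipient batch, because the penalty's size and frequency are uncertain.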